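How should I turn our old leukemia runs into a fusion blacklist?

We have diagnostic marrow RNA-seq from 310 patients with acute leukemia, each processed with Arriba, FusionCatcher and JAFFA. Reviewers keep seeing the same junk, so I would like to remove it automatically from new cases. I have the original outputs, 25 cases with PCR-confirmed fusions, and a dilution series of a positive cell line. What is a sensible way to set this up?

Best answer: Make agreement between callers your first filter, and count only agreed calls toward the blacklist. If any report counts, your noisiest program effectively writes the list. Its false calls can make a real driver look common, and you will then delete that driver even when all three programs find it.

1. Standardize gene names and match A–B with B–A. Preserve each program's orientation, breakpoints and read counts, for archived and incoming cases alike.

2. Begin by requiring two of the three callers, and tune on your confirmed cases. Demanding all three loses real fusions, since every caller misses some.

3. For each pair, count the patients in whom at least two callers found it in the same sample, and divide by 310. Work out a separate frequency for each program too.

4. Blacklist pairs whose agreed frequency exceeds your cutoff. Ten percent is a starting value, but it must sit comfortably above your commonest driver, and leukemia cohorts may need it raised. If a pair is frequent in just one program, discount that vote and review the others. Check who contributes to each high frequency, because two programs can share a mistake.

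5. Drop likely read-throughs between same-strand genes under 200 kb apart, and require four supporting reads from at least one caller.

6. Let known pathogenic pairs bypass these filters when two callers agree. Send their single-caller detections to a review list, even with one read.

Test on the dilutions and the 25 confirmed cases, excluding each patient from the table used to filter them. Repeat with step 6 switched off and note where each true fusion disappears, which shows how an unlisted driver would fare. The frequency rules are reasoned remedies with little direct validation, so this check matters.

Review internal tandem duplications and intergenic breaks separately, because too few callers may detect them for voting to work.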